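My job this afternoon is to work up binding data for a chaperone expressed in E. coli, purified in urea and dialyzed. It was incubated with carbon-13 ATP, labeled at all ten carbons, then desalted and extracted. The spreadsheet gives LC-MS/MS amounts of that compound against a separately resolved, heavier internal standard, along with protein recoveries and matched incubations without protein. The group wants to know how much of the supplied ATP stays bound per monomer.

Could anything besides the supplied ATP contribute to this signal? With ordinary ATP, I would need an extract of untreated protein, because nucleotide from the host can outlast urea and dialysis. Here, though, the measured compound is ten mass units heavier than ordinary cellular ATP, so host nucleotide does not register in its channel.

The existing blank is enough. I will subtract the moles in the protein-free incubation from those in each sample and divide by moles of recovered monomer. I will report the mean and spread as supplied ATP retained after desalting.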